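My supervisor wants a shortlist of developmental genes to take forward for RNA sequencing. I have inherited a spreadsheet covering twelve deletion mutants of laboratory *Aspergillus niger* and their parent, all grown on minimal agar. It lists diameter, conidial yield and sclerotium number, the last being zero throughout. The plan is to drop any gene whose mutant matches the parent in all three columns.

Before dropping anything, I should ask whether each column could have shown a loss. The sclerotium column could not, because the parent makes essentially none on ordinary media. I could discard the very genes needed to build them.

The shortlist therefore needs new plates. I will spread about 25 conidia per plate on malt extract agar with 1% (v/v) Triton X-100, alongside matching detergent-free plates to catch mutants that need no induction. Supplementing our minimal agar would be easier, but induction fails on both minimal and complete media. After six days at 30°C, I will count sclerotia per well-separated colony, then look again on day 14 for late formers.

I want about three independent runs, each compared with the parent on the same medium batch. A zero counts only if the parent responded and the mutant grew adequately, so I will record colony size on Triton too. Genes with consistent differences stay on the list, labelled as affecting Triton-induced sclerotium formation. The mechanism is unknown, so I cannot claim more than that.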